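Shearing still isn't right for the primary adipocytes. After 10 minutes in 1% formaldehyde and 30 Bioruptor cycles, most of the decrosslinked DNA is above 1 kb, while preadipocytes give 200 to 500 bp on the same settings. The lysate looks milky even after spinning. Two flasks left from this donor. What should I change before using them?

Isolate the nuclei before sonicating, because the milkiness points to lipid carryover. After fixing and quenching, swell the cells for 10 minutes in cold hypotonic buffer with 0.5% NP-40, Dounce about 20 strokes and spin at 1,000 g for 5 minutes. Remove the fat, transfer the pellet to a clean tube and wash twice. Check for free nuclei, then shear in 0.5 to 1% SDS, at most 300 µl per 1.5 ml tube.

Use one flask first, testing aliquots at 10, 20 and 30 cycles. If a clear lysate still shears poorly, dilute it, then try micrococcal nuclease or fix the last flask for only 5 minutes. Differentiated spare preadipocytes would make good practice material.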